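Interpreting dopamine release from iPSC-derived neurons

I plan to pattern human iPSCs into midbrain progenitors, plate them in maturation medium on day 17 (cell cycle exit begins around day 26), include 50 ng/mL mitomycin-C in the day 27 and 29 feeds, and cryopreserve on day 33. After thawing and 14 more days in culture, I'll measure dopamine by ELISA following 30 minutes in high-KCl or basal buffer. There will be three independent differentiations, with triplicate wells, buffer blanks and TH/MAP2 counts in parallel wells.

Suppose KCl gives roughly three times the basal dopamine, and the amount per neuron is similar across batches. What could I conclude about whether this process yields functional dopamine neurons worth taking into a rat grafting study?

Let's begin with what the ELISA sees, which is dopamine accumulated in the buffer over 30 minutes, less whatever is taken back up or oxidised. Those losses would tend to hide release. If we had no dopamine-producing cells, both conditions would sit near the blank. If cells made dopamine but merely leaked it, basal and KCl wells would look alike. A threefold rise points to a store released by depolarisation.

Could something else give us that rise? High salt could shift the assay, but blanks of each buffer would show it. Noradrenaline or L-DOPA would need to be very abundant to matter in a selective ELISA, which is unlikely after midbrain patterning. With readings in the standard range and TH/MAP2-positive neurons in the parallel wells, evoked dopamine release is much the best explanation. A calcium-free condition would confirm that it is vesicular.

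We might also wonder whether mitomycin-C harms the neurons, since it can crosslink DNA in any cell. Its toxicity falls mainly on replicating cells, though, and we are giving only about 0.15 micromolar, after cell cycle exit has begun. We may lose some late-dividing progenitors, but we assay 18 days after the last dose and after a thaw. To change our conclusion, damage would have to leave the surviving neurons unable to store or release dopamine, and they do both consistently in three batches. A modest reduction relative to untreated cells remains possible, but it would neither create the KCl response nor undo it.

So we can conclude that the process reproducibly yields neurons that survive cryopreservation, make dopamine and release it on depolarisation, and that is reasonable grounds for a rat grafting study. Graft survival, A9 identity, innervation, behavioural recovery and freedom from overgrowth are what that study will then test.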